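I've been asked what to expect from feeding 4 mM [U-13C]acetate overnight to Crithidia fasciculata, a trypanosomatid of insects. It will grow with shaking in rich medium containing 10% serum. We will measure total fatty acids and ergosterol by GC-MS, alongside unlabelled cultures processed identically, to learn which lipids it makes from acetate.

The carbon added during derivatisation needn't worry me, since the controls receive it too. What matters is that one figure will cover both homemade and acquired molecules, and lumping unlike components can erase a strong response. Neurons firing at opposite phases of a stimulus can score as unresponsive when averaged, although my risk is dilution, not cancellation.

Serum fatty acids could swamp the new ones, making active synthesis look absent. I suspect I'll see labelled ergosterol and little else.

That is only a suspicion for Crithidia. In serum-grown procyclic Trypanosoma brucei, though, both classes receive similar amounts of acetate, yet total fatty acids show no 13C excess, probably because their pool is so much larger. I'll add a 16-hour culture with 10 µCi of [1-14C]acetate in 5 ml, transesterify its lipids and count the bands after thin-layer chromatography. Hidden synthesis should appear as radioactive methyl esters.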